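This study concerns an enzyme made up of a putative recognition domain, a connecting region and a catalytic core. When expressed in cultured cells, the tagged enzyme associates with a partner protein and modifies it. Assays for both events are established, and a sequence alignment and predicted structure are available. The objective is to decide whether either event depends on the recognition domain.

We will first delete the recognition domain alone, with any tandem copies, cutting at the limits of its fold and leaving the connecting region whole. Conserved-residue mutations can create a faulty domain that inhibits the remaining protein. Reduction to the core can remove sequence needed for binding. Both can therefore suggest a dependence that does not exist.

Binding and modification will be separate outcomes, each judged against wild type at comparable expression. Vector-only and inactive-enzyme samples will show the contribution of endogenous enzymes.

The decision rule is asymmetric. Retention of an activity establishes that it does not require the domain in this system, and overrides a negative point mutant. Loss prompts new junctions and a test of folding or self-modification before any claim is made.

Secondary mapping will use the isolated domain and core, without treating binding by either as proof of necessity. If the model shows the domain to be structurally integral, validated surface substitutions will replace deletion. Conclusions will not extend to other substrates or endogenous expression without direct testing.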